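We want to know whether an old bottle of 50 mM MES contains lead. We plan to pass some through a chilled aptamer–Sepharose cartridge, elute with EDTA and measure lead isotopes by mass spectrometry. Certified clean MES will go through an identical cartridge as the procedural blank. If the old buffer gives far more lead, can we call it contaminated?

You are collecting a trace solute on a large surface, where many feeble attractions can rival a designed binding site. In MES, lead does stick to DNA sorbents regardless of sequence. That misleads anyone who takes recovery as proof of recognition, a claim that calls for loading and washing in 5 mM MgCl₂ at pH 6.0 beside control DNA.

Your claim, however, concerns only where the lead came from. An ion caught by the backbone came from your bottle just as surely as one caught by the aptamer's fold. The spectrometer identifies the element, and your blank covers the cartridge and reagents. Run it as planned, and treat a clear excess as contamination.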